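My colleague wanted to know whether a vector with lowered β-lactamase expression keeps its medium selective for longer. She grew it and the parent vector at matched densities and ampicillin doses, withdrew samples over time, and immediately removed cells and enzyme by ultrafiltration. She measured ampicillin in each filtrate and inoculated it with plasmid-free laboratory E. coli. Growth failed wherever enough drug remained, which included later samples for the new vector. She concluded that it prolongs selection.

Most people would first compare how long each medium stayed inhibitory, and that is right here. Antibiotic-free cultures become necessary when explaining better plasmid retention, because a weaker marker may also relieve carriers of a burden. Her filtrates contain no carriers, so their competitiveness cannot affect the readout. For each vector, she should report the last inhibitory sample and the first that allowed growth, alongside the measured drug concentrations. Her conclusion about the duration of selection stands as written.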